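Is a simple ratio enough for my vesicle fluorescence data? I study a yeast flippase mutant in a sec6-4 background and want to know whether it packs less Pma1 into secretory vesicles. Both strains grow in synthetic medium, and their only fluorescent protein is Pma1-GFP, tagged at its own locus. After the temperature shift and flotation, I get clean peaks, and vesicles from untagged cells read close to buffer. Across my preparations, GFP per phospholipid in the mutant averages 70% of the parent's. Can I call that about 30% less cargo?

Yes, you can. The case in which a similar calculation goes wrong is the measurement of exposed phosphatidylserine with Lact-C2. That soluble probe gives a signal even on vesicles lacking its target lipid, particularly when the yeast were raised in synthetic medium. People using it must subtract the reading from matched cho1Δ vesicles before they compare strains.

Your fluorophore is fused to Pma1, an integral membrane protein and the very thing you want to count. There is no probe-binding step to add signal in the absence of cargo, and your untagged sample shows that the membranes themselves contribute very little light.

Carry on as you planned. Subtract the usual blank, divide GFP by phospholipid in equivalent peak fractions, and take mutant over parent for each independent preparation. Give the average with a confidence interval, and describe it as about 30% less Pma1-GFP per unit of vesicle phospholipid. If you later want to attribute the drop to sorting, check whether whole-cell Pma1-GFP levels are similar in the two strains.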